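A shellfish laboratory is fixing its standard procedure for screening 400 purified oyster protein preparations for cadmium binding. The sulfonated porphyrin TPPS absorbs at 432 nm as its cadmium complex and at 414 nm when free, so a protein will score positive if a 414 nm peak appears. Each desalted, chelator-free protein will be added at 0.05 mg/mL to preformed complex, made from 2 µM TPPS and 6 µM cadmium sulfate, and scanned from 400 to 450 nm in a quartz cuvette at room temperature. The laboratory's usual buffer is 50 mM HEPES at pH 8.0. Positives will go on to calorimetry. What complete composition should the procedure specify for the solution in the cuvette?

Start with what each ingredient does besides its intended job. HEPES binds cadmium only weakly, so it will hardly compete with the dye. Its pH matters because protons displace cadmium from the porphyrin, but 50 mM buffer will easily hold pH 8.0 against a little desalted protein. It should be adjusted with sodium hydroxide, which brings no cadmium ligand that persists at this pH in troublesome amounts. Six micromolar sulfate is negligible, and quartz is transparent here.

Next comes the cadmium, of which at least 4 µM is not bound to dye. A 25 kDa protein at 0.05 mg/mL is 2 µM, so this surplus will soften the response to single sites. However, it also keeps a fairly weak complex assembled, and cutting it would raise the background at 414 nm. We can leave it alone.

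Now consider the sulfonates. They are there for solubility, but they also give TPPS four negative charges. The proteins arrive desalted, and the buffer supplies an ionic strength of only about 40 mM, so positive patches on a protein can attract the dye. Where would the dye absorb if a protein took its cadmium and then held on to the porphyrin as well? The scoring rule needs it at 414 nm, yet a porphyrin's band depends on its surroundings. A shift of just 18 nm would put it on top of the starting complex, and we would discard exactly the protein we wanted.

The structure alone does not tell us how far it moves or which additive will stop it. Those answers are experimental findings: protein tends to red-shift the free dye enough to conceal its release, and 0.1% SDS suppresses the interaction. Salt is a doubtful substitute, since charge need not be the only attraction. Support for SDS across different proteins is thin, and it may unfold some binders, so negatives will remain less certain than we would like.

Specify 50 mM HEPES adjusted to pH 8.0 with sodium hydroxide, 2 µM TPPS, 6 µM cadmium sulfate, 0.1% SDS and 0.05 mg/mL protein, added last. Because suppression may vary, scan a few proteins with cadmium-free dye, with and without SDS, before running all 400.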